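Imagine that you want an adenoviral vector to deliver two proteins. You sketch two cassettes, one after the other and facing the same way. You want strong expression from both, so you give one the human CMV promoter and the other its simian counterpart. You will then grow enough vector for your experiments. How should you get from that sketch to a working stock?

Put the cassettes in separate vectors, unless every transduced cell needs both proteins. Then mix them and titrate the ratio, because equal doses may not give the effect you want.

Why abandon the sketch? Those promoters are only about 61% identical, which sounds comfortably different. Yet in the chimpanzee vector ChAd63, grown in HEK293 cells, the gene between them can be almost gone after three passages. Recombination between the promoters is the probable cause. With another backbone or cell line, treat this as a risk whose speed you must check.

If you do need a single vector, start with human CMV upstream and human EF1α downstream, using different polyadenylation signals, at E1 of adenovirus 5. That overall design can give a usable research vector. For a clinical vaccine, EF1α may be unsuitable, as its human sequence raises theoretical integration concerns.

Finally, a correct plasmid does not guarantee a correct virus. Digest both DNAs side by side, cutting out the upstream gene, at the passage you will use. If the viral gene band fades and new bands appear, set that stock aside.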